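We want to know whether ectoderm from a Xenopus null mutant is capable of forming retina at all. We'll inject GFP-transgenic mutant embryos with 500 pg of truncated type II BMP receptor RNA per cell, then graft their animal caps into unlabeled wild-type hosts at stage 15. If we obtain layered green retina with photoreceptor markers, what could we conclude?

The usual objection is that the host rebuilt the eye, but your donor label answers that.

A subtler issue is that a strong inhibitor may reach beyond its target, so that two effects are credited to one. For example, prolonged drug treatment meant to measure cellular recycling can change reporter counts even in cells unable to recycle. Your receptor can likewise lower Activin/Nodal–Smad2 signaling while BMP blockade is still partial, and the combination promotes retina in caps. Not every laboratory finds this, so a claim about BMP alone would require checking both phospho-Smads across doses.

Your question, though, is whether the tissue can become retina. Smad2 may well fall, but green retina is mutant retina whichever pathways were blocked. Keep your dose, and if that result appears, conclude that the mutant ectoderm can form retina under these grafting conditions.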